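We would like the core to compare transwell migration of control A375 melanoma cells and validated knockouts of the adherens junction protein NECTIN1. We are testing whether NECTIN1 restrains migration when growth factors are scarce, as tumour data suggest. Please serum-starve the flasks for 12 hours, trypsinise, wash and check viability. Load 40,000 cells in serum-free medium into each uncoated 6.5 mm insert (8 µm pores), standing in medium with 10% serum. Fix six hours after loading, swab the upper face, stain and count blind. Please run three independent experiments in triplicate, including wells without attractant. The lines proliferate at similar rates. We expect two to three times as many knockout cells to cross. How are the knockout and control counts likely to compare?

The proposal covers the familiar weaknesses of a transwell comparison. Similar proliferation and a six-hour run rule out growth as the source of a twofold difference, viability is checked, and counting is blind. Uncoated membranes are reasonable, since serum supplies attachment proteins.

The format, however, was designed to measure individual cells moving towards an attractant. Starving cells in the flask works when the property of interest survives harvesting. Here the proposed restraint comes from a junction protein, which is expected to act by holding neighbouring cells together while growth factors are scarce. The question is therefore whether contact and scarcity coincide on the membrane.

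They can coincide in the flask, where control cells have twelve hours to build NECTIN1-dependent junctions. Trypsinisation then dismantles those junctions and may also cleave surface adhesion proteins. Both lines enter the insert as dispersed cells, so the controls have lost the structure that should hold them back.

Could it re-form in time? Loading 40,000 cells onto 0.33 cm² leaves about 800 µm² per cell, so many will touch once they spread. But settling, spreading and rebuilding junctions take up part of the six hours, during which cells can already enter pores. Meanwhile, serum diffuses through the membrane from the moment of loading. Contact thus returns just as growth factor scarcity is being relieved. Some signalling difference could persist from starvation, but the predicted effect would then rest largely on that untested memory. The wells without attractant preserve scarcity, though probably with too few cells crossing to settle the matter.

As written, I would expect similar knockout and control counts, or a difference well short of two- to threefold, even if the hypothesis is correct. A null result would say little about NECTIN1.

I recommend moving the starvation step onto the inserts. Let the cells attach at near confluence, wash, and hold them for twelve hours with serum-free medium on both sides. Then add serum below for the six-hour run without disturbing them. Fix parallel inserts when the serum is added, so that cells which crossed earlier can be accounted for.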